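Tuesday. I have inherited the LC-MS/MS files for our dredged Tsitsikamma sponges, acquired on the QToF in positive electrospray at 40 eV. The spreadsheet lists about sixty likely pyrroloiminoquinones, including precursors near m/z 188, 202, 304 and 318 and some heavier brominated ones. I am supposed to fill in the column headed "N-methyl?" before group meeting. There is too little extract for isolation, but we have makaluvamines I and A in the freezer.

My first thought is to filter for losses of 15.0235 and 16.0313 Da. But makaluvamine I sheds •CH₃ and CH₄ without having a methyl at all, apparently through a core rearrangement. That filter would inflate my list, however tight the ppm window, since the lost atoms are identical. I need evidence of an extra carbon on the core.

First I'll measure the mass offset on known compounds so that I can trust my formulas.

Then I'll sort by family. A fragment near 211.04 points to tsitsikammamines, and 249–251 to discorhabdins. Among the small compounds, HCN and CH₃NO losses point to unbranched makaluvamines, and CO losses to damirones.

Most of my time belongs to the next comparison: do the precursor and core fragments both sit 14.0157 Da above those of the unmethylated relative? For makaluvamines, I want 202.0975 in place of 188.0818. If 304 and 318 are a tsitsikammamine pair, I expect roughly 145.03 in the first and 159.05 in the second.

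What else could move those ions? I must allow 77.9105 Da per retained bromine and consider O-methyl, S-methyl and side-chain carbon. Unmethylated makaluvamine D, for instance, keeps a side-chain carbon in its m/z 201 fragment.

I'll write "putative N-methyl" where formula and shifted fragments agree or an N-methyl reference spectrum matches. Corresponding support for a methyl-free compound earns "putatively unmethylated", whatever it loses. Everything else stays unassigned. That may include many discorhabdins, which have no established N-methyl marker, and any 16,17-dehydro tsitsikammamines, which appear to lack my marker ions.

This scheme isn't validated, so I'll inject both freezer standards and see whether it calls I unmethylated and A methylated. Two standards can't justify a methyl-loss intensity cutoff. That would take several of each kind separating cleanly within one class. Methyl positions must wait for NMR or a standard with matching retention time and spectrum.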